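Dear colleague,

A slab of brain for Golgi-Cox staining lies in a dark jar of metal salts for about a month. If it is unfixed human tissue from the freezer, warmth lets it break itself down, probably before the salts get in. Neurons and spines that the donor possessed never show up.

Immunologists meet something similar with antigen-coated beads. Over weeks in the refrigerator, the same beads come to give stronger signals for some antibodies and weaker ones for others, probably as their proteins deteriorate. In either laboratory, the preparation goes on changing, and the change is easily credited to biology. That brings me to your proposal.

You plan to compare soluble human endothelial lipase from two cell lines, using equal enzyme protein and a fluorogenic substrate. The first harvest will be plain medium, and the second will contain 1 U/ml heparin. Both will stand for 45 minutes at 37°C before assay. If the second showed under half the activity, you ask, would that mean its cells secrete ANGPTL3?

Your enzyme has its own spell in the jar, and your two harvests, like different beads, need not age alike. Only knowledge of this lipase supplies the direction: heparin at that dose lowers its half-life from around 25 minutes to 15. The evidence is limited and the mechanism unknown, but expect about 13% to survive against 29%. You could get your result with no secreted inhibitor at all.

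Indeed, heparin both hastens inactivation and prevents ANGPTL3 from inhibiting, so that sample needs a baseline with equal heparin and equal warming. Collect both lines without heparin, keep the media cold, and add 1 U/ml to half of each. Sample at 0, 5, 10, 20, 30 and 45 minutes at 37°C, and read at room temperature. Pursue an inhibitor only if the lines still differ when heparin and time are matched.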